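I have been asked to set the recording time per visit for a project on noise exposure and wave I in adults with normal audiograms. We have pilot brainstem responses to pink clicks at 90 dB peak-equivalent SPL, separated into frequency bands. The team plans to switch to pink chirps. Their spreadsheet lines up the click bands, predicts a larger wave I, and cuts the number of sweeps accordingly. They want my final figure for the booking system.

I should keep the full sweep count until we have measured actual chirp responses, and I should pilot white chirps too. Required sweeps scale with 1/amplitude² at fixed noise, so an imaginary gain would leave us badly short.

The spreadsheet assumes that each band keeps its size. At this level, chirps also shrink basal contributions, probably because low-frequency excitation of the base no longer coincides with its high-frequency excitation. Pink weighting worsens that without adding percentage gain at the apex. I expect little or no wave-I benefit from pink, and a small one from white.

For each spectrum, I will record energy-matched clicks and chirps in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Successive subtraction gives the bands. After aligning click and chirp within bands, I will integrate absolute amplitude over roughly 2–5 ms and bootstrap 100 × (chirp − click)/click across participants, looking for basal negatives. My expectations rest on thin evidence, so the measured broadband amplitudes will set the booking time.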